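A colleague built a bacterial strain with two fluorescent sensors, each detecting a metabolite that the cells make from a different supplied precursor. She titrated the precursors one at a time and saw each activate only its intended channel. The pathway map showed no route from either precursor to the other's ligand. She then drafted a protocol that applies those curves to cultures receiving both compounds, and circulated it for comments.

The protocol needs a mixed-feed control before use. Her titrations show that neither compound activates the other sensor alone. They leave open whether it changes a response already under way, through uptake, enzyme regulation or physiology. Quinate does this in Corynebacterium glutamicum ΔcatB, where it cannot yield muconate but heightens the muconate sensor's response to benzoate unless qsuB is deleted.

She should choose unsaturated doses and measure both channels per cell, along with growth, after feeding nothing, A, B, and A with B. For A's sensor, the quantity to report is E = (F_AB − F_B)/(F_A − F_none), with the letters swapped for the other sensor. Her curves are supported at those doses if biological replicates place E close to 1.

Otherwise, she should lower the co-substrate dose, retest with only the affected sensor, and delete the enzyme connecting the pathways. The mutant needs all four feeds and two new calibrations.

Evidence beyond the quinate example is lacking, so her strain could show enhancement, suppression or neither. Any production claim also needs direct chemical measurement.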